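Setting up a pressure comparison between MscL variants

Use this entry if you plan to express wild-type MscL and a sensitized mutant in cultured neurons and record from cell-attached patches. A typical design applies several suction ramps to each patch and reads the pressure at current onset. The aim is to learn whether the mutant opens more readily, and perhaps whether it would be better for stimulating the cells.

Likely trouble: The variants can appear equally sensitive when you use the first ramp or the mean of all ramps.

Cause: Current onset can mark either of two events. A partial response is a cluster of small currents. A full response is bigger, carries less noise and cuts off promptly when suction ends. In rat cortical neurons, partial thresholds for wild type and G22S both lie just below a 150 mmHg ramp limit, which may itself squeeze them together. Full thresholds are roughly 50 mmHg lower for G22S. This has yet to be shown for other mutants or cells.

What to do:

1. Deliver about ten identical ramps to a few patches per variant, and graph waveform and threshold for each cycle.
2. Save the late sweeps instead of rejecting them as drift. The tendency of partial responses to precede full ones is only an impression, but saving sweeps is cheap.
3. Label each response by waveform with the variant concealed, and compare sensitivity using full responses alone. This is the step that exposes the difference.
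4. Treat each cell as one replicate. Allow for a smaller usable sample, and list the patches that never reach a full response.
5. Verify the result in excised patches. G22S should open near 70 mmHg, within about 10 mmHg of its cell-attached full threshold. Wild type may or may not agree so closely.
6. If the goal is stimulation, compare partial responses and spikes directly. In both wild type and G22S, action potentials accompany only partial currents under about 50 pA, so a lower full threshold does not guarantee easier firing.

Decision: Stay with a few ramps when responses are full and steady throughout. When thresholds keep moving, match cycle numbers and consult the excised patches. When the variants part only in late, stable full responses, make those your comparison.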